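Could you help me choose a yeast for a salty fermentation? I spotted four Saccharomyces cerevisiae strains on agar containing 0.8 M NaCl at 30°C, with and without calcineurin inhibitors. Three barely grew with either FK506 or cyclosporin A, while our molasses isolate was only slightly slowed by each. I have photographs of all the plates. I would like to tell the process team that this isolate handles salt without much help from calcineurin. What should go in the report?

A report written now would probably understate how much that isolate needs calcineurin. FK506 works through FKBP12 and cyclosporin A through cyclophilin A, but both must accumulate inside the cell and find enough partner protein. Both can fall short in one strain, however well they stop its relatives. Expect deletion to hurt more.

1. In each background, make two independent deletions of CNB1, which encodes the required regulatory subunit. Ideally, complement at the native locus.
2. Spot fivefold dilutions of parents and mutants on vehicle and each drug, with and without salt.
3. Compare each untreated mutant with its untreated parent, allowing for defects without salt. Losing n spots means roughly a 5^n-fold reduction.
4. If the untreated mutant grows worse than the drugged parent, suspect incomplete inhibition.
5. Run triplicate shaken cultures, with and without salt, for up to 96 hours. A mutant that outgrows the others on agar may be just as impaired in broth.

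The evidence for this gap is narrow and comes from another fungus, so let your mutants decide the claim.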